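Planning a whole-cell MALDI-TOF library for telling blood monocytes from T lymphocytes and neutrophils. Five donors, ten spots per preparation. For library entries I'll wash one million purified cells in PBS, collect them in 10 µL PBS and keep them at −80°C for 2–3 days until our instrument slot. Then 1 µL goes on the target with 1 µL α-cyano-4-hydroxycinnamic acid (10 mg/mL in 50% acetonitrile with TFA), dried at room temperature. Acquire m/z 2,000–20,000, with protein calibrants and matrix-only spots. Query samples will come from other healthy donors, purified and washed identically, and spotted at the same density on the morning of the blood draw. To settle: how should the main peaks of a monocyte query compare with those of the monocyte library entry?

Let's start with what makes a peak. In this mass range we mostly see small, abundant proteins that dissolve in acidic acetonitrile and ionise easily, such as thymosins, ubiquitin, histones and S100 proteins. Each spot holds about 100,000 cells, and the instrument responds to their extractable contents, whether or not they were alive when spotted.

Our library cells are frozen without cryoprotectant, while our queries are fresh, so could we be comparing two different extracts? Freezing will rupture membranes, but we don't wash after thawing. Whatever leaks out stays in the same 10 µL and reaches the target, and the fresh cells lose their membrane integrity as soon as we add matrix. To change the fingerprint, we would need to degrade a large share of the dominant proteins. Proteolysis is negligible over three days at −80°C, and a few minutes of cold handling should cause only limited clipping. A long, warm wait after thawing would matter more, especially for protease-rich neutrophils.

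Now suppose we had no monocyte fingerprint at all. Could the spectra still agree? Matrix and PBS clusters lie mostly below our window, so we would see nearly empty spectra rather than a convincing match. PBS can weaken signals and add sodium adducts, but it does so on both sides, and this many cells should give adequate signal. Proteins common to all leukocytes could also produce agreement, but then our query would match the T-cell and neutrophil entries equally well, which our library would reveal.

So we expect the fresh monocyte query to show essentially the same main peaks as the frozen monocyte entry, at the same m/z within calibration tolerance, and to match it best. Relative heights and minor peaks will vary somewhat with donor and spot. We can keep the plan, mixing and spotting promptly after thawing.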